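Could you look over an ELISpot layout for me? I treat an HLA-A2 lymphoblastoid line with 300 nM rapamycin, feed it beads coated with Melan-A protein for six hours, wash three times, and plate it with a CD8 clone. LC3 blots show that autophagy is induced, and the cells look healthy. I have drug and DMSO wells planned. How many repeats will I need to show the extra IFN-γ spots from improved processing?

The standard comparison of drug against DMSO credits every change in spots to processing, although spots reflect everything the drug does to the coculture. Rapamycin-treated B-cell lines can stimulate less IFN-γ after washing, even with minimal peptide and apparently normal viability, uptake and MHC-I. Plan for fewer spots. The evidence is narrow, so pilot this with your clone.

Your most important addition is a minimal-peptide arm, which bypasses processing, under both drug and DMSO. Titrate peptide and beads to similar, countable responses below the plateau, since excess peptide hides suppression.

For each antigen in each experiment, calculate R = spots with drug / spots with DMSO. Then test D = ln(R for beads) − ln(R for peptide) against zero. If both ratios fall and D is near zero, suspect general suppression. Assuming suppression scales both arms equally, a nonzero D supports altered processing only if labelled-bead uptake cannot explain it.

For 80% power at two-sided α = 0.05, run about 8(s/d)² + 2 independent experiments, where s is the pilot standard deviation of D and d is the log effect you seek.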